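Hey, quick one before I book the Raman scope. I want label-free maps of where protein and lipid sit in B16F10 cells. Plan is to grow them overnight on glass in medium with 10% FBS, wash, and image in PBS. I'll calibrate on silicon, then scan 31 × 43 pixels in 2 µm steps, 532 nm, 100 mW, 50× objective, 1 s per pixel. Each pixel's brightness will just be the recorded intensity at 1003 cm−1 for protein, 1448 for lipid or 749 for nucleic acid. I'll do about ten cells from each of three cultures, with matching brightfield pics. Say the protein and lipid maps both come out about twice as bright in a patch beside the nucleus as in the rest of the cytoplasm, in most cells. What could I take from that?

B16F10 cells make melanin, and melanosomes often cluster beside the nucleus. Melanin absorbs strongly at 532 nm and gives broad emission, plus wide Raman bands near 1380 and 1580 cm−1. Since your pixels are raw intensities, each includes whatever background lies under the peak.

That matters here because cellular Raman peaks are weak, and this background can easily match or exceed them. A pigmented patch could double both channels with no extra protein or lipid. Washing won't remove it, and repeating across cultures would reproduce it. Golgi, ER or greater cell thickness could give a real increase there, but your maps can't distinguish these from pigment, so you could only say that the patch returns more light.

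Save full spectra and map a band-free region, around 1800–1900 cm−1. If the patch lights up there too, background is contributing. Check brightfield for dark granules, then subtract a local baseline at each pixel and integrate the peaks. A sharp 1003 peak that remains twice as large would support more protein in the sampled volume. Protein also contributes at 1448, so use 2850 relative to 2930 for lipid. At 532 nm, 749 is largely cytochrome c, so try about 785 for nucleic acid.

Before the full session, try a few cells at much lower power, ideally on quartz or calcium fluoride, because 100 mW can burn pigmented spots.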